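Dear colleague,

About one lipid molecule in ten must be the signalling lipid PI3P for the yeast complex CORVET to link artificial vesicles efficiently. Recipes written for a less fussy relative supply one or two in a hundred, and on those, good CORVET can look useless.

An antibody called MEM154 sets a similar trap. It identifies a receptor variant on donor immune cells, but can barely stain engineered cells with that very variant, probably because they carry less receptor. Each time, conditions ample for one case conceal another.

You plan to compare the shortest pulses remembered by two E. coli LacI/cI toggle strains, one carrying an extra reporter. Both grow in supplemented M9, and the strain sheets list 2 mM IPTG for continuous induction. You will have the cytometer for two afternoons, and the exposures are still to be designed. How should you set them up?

The only strength on your sheets comes from a test with unlimited time. Carry such a number into a stricter test and a real capacity may stay hidden. Continuous induction is your unfussy relative or donor cell, while short pulses may be starved of IPTG as CORVET is of lipid. Both strains could look much slower than they are. The antibody problem is sidestepped by sequencing, but no sequence will give you a switching time, so follow the lipid example.

The shortest recordable pulse changes with dose. Going from 2 to 10 mM can reduce hours to roughly half an hour, probably because LacI is shut down more completely. Give each strain 2, 5, 10 and 20 mM for 15, 30 and 60 minutes, plus a long positive control. Watch for impaired growth, wash twice and allow several doublings. Then compare the strains dose by dose, recording duration, switched fraction and time since washout.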